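FTMap is meant to find drug-binding pockets by scattering simulated probes over a protein. Its customary pass mark comes from soluble proteins, and many real pockets in membrane receptors miss it, probably because rival sites take probes away and neighbouring spots split the remainder.

Cell counting has a comparable weakness. Selecting Thetis cells, a type of mouse immune cell, by the marker RORγt excludes many from the subset that expresses it least. Each filter asks for something that only some true cases can provide.

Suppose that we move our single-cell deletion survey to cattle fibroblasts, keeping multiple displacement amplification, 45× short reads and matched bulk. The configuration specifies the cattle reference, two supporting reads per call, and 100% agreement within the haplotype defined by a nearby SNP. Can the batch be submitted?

The 100% setting is our pass mark. Our counterpart of the low-scoring pocket or dim cell is a real deletion with one read that mismapping or mis-clipping disguises as reference. Human data lose about 30% of deletions this way. Suspect an undercount in cattle too, and do the following before submitting.

1. Compare recovery of known, phaseable germline heterozygous deletions with zero and one violating read allowed.
2. If the loss is confirmed, allow one non-supporting read on the deletion haplotype. Allow no supporting reads on the other.
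3. For each cell, divide candidates with c supporting reads by positions with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)), with nonnegative parameters. Exclude cells whose fit fails or shows no decay.
4. Use the smallest support threshold for which the exponential error term, summed from there upward, is under 10% of the summed rate.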